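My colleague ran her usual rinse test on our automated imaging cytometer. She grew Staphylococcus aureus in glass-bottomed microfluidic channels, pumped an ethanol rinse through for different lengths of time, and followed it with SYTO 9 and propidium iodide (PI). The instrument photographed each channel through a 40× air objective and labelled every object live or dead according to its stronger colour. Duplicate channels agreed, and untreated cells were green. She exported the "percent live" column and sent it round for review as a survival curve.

A 40× air objective on this instrument cannot reliably distinguish the edge of a coccus from its centre, so the software never established where the green came from. SYTO 9 labels the perimeter too, and PI fails to displace it there. Damaged cells that have apparently shed their nucleic acids can thus persist as PI-negative rings, each logged as live. She should relabel her curve as an upper limit on survival among imaged cells, and read the red fraction as a lower limit on damage.

Getting a better estimate means examining the green objects. First, she should take rinsed, untreated and killed samples to a microscope that resolves their interiors, preferably a structured illumination system.

Second, she should replace the stronger-colour rule, which conceals double staining, with scoring by location in each fluorescence channel. A green interior lacking PI is intact (I). A red interior is damaged (R), whatever its rim shows. An empty green ring lacking PI is damaged as well (H). She should also note red coats around green centres. These point to extracellular nucleic acids, push the count the opposite way, and invalidate both limits if frequent.

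Third, she should plot I/(I+R+H). Including rings as live multiplies this by 1+H/I, which would be 1.25 if a fifth of green objects were hollow. Each rinse time needs its own measurement.

Fourth, she should follow one fresh field through additions of DAPI, PI and finally SYTO 9, which must come last because it also responds to 405 nm excitation. Empty cells should stay invisible until that addition outlines them. FM 1-43 can verify the outline's position.

Finally, she needs colony counts, as intact cells are not necessarily viable.

Support for rings is qualitative, mostly from young ethanol-treated biofilms of one strain, and experience elsewhere is mixed. These checks will show whether they occur under her flow conditions.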